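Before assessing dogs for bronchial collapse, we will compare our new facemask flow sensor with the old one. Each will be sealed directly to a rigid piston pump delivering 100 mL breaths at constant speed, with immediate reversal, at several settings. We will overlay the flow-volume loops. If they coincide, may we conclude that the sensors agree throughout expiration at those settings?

Comparing curves by volume gave me pause, because it can conceal a stage that lasts long and shifts little. Awake dogs with severe collapse can have exactly that, a quick exhalation followed by a slow tail. Their loops may show no scooping, and the tail has to be measured on flow-time and volume-time plots.

Concealment requires the rate to vary, however, and your piston moves at one speed until it reverses. Each tenth of the volume takes a tenth of the expiratory time, so no part of the stroke is underrepresented.

Coinciding loops would show agreement throughout expiration at the flows tested. Overlay them as proposed.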